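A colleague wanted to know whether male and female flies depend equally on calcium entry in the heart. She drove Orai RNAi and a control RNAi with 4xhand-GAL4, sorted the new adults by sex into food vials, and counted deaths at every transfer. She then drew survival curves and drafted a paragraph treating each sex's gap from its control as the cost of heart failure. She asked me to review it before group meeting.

The draft credits the heart with deaths that may depend on the wings. Orai knockdown with this driver can blister or tear them, probably because hand is also active in the wing hearts, the small pumps that supply the wings. Affected flies may then stick to food or vial walls. Controls have sound wings and escape that risk. In males, expect a deficit around two and a half times too large. The female factor could differ, so dividing by a constant won't repair the comparison.

I recommend this rerun:

1. Collect adults on the day they eclose and count age from that day, since knockdowns may emerge about a day late.
2. Separate the sexes and tally wing damage by genotype. Keep damaged flies, because choosing only normal ones could select for weak knockdown.
3. That same day, remove both wings from every fly, controls included. This step matters most. Cut near the hinge with spring scissors under brief CO₂, avoiding the thorax, legs and halteres, and handle all groups alike.
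4. After recovery, house at most ten per vial at 25 °C. Every three days, supply fresh food, count deaths and note stuck flies.
5. Use three or more independent cohorts of about 30 per genotype and sex, adding more if they vary widely.
6. Within each sex and cohort, subtract the wingless knockdown Kaplan–Meier median from the wingless control median. Compare these deficits between sexes.
7. Keep winged groups in parallel. Their deficit minus the wingless deficit estimates the wing contribution.
8. Repeat with tinC-GAL4, which spares the wings and should roughly match the clipped result.
9. Measure contractility with both drivers. If the one with the milder heart defect kills sooner, suspect a noncardiac cause.

Wing heart failure and trapping remain likely explanations without direct proof, and clipping cannot rule out effects in other tissues expressing the driver.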